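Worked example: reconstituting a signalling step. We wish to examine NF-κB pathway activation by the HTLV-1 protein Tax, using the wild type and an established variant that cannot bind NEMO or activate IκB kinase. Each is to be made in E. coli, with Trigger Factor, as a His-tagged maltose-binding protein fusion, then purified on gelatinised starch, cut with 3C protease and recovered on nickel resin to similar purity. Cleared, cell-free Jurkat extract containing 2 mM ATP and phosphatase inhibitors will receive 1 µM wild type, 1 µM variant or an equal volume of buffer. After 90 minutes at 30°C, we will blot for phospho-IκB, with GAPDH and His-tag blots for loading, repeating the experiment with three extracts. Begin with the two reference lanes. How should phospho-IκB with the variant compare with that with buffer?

Comparing an inactive variant with buffer borrows the logic of transfection experiments, in which mammalian cells make the protein and no bacterial material accompanies it. Protein from E. coli lacks that guarantee. It may carry endotoxin and chaperones, neither of which is present in the buffer lane.

Endotoxin is the obvious suspect because it activates NF-κB in responsive cells. To do so, however, it needs TLR4 and MD-2 to assemble a signalling complex at a membrane. Jurkat cells respond poorly to endotoxin even when intact, and a cleared extract has lost that organised receptor system. Even substantial carryover is therefore unlikely to activate IκB kinase.

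Chaperones could instead lower the signal by consuming ATP. Trigger Factor is not an ATPase, though, and traces of DnaK or GroEL surviving two affinity steps would make little impression on 2 mM ATP compared with the extract's own turnover.

The variant itself cannot engage NEMO, so it has no established route to the kinase. What remains is basal kinase activity, whose product may accumulate over 90 minutes with phosphatases inhibited, but equally in both lanes.

Phospho-IκB with the variant should therefore be about the same as with buffer, faint or undetectable at matched GAPDH loading. Together these lanes set the baseline against which activation by wild-type Tax is read.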